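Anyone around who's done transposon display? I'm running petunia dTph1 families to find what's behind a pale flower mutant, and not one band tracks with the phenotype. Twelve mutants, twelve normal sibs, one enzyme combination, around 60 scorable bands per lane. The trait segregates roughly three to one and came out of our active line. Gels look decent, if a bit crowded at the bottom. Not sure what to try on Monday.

Before running anything, check how you scored the normal sibs. With a recessive mutation, about two thirds of them are heterozygous, so the right band should appear in all twelve mutants and roughly eight normals. If you looked for a mutant-only band, you may already have it on your gel.

If nothing fits, the likeliest problem is coverage. Active lines can carry well over 100 dTph1 copies, and one enzyme combination misses fragments that are too short, too long or comigrating. On Monday, start a second digest, swapping MseI for BfaI or vice versa, and use each of the four single selective bases on the adapter primer to thin the lanes. Include the parents, and sow selfed seed from the normals when you can to identify noncarriers. Score reproducible faint bands too, since an inherited insertion can amplify poorly from one end and well from the other.

Also look for dark revertant spots on the pale petals. They strongly suggest a resident transposon. Uniformly pale flowers raise the possibility of an excision footprint, which display cannot see and which could also leave a mutant or two lacking an otherwise convincing band.

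Cut out and sequence any candidate, then genotype the family with flanking primers. If the second enzyme finds nothing, try the other end of dTph1 if your primer reads only one, then consider another element family. I would then PCR across the known pigment genes, looking for size shifts, and fall back on sequencing mutant and normal pools.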